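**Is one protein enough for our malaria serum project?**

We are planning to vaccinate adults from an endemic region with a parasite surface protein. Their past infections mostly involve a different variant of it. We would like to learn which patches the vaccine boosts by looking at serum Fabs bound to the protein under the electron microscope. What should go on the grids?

**Best answer:** Most people would image only the vaccine variant, which risks mistaking an unseen response for no response. With human H2 influenza vaccination, Fabs can newly decorate a site on the older H1 hemagglutinin without appearing there on H2. The basis is only one donor and one epitope, so for malaria consider a miss possible rather than assured.

Image baseline and post-vaccine Fabs separately on the vaccine and local variants, comparing visits within each. Check new local-only sites for an increase by quantitative competition on that variant. Write "undetected", not "unboosted", for blank patches on the vaccine protein.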